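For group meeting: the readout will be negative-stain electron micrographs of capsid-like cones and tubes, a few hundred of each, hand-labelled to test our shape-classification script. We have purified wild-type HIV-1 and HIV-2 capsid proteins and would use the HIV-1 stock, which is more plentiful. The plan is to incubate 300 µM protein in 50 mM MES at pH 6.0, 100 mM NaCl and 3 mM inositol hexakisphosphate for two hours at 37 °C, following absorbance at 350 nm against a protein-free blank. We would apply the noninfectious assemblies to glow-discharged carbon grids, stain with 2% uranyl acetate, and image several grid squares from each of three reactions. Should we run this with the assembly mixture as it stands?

The mixture needs to supply a few hundred recognizable cones and tubes, so the first question is whether it will assemble. At 100 mM NaCl, HIV-1 capsid protein assembles poorly alone, but inositol hexakisphosphate binds the positively charged central pores of its hexamers and pentamers, stabilizing the lattice. At 3 mM it is in tenfold excess over monomer, and pH 6.0 and the high protein concentration also favour assembly. Any different requirements of HIV-2 are irrelevant to the chosen stock.

Yield comes next. At roughly 1,500 subunits per cone, assembly of just a tenth of the protein would give about 10¹³ particles per millilitre, ample for negative stain. Cones will probably outnumber tubes, but even if tubes made up only 5%, finding 300 would mean scanning about 6,000 particles, which is manageable across three reactions.

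The two shapes may also adsorb, flatten or break differently on carbon. That would bias an estimate of their proportions in solution, but here the script and the person labelling see the same images, so their comparison remains valid. Likewise, absorbance at 350 nm cannot distinguish assemblies from aggregates, but it only tracks the reaction, and the micrographs establish shape directly.

Finally, uranyl ions can precipitate with phosphate compounds, including inositol hexakisphosphate. However, 2% uranyl acetate is about 50 mM, and blotting leaves only a thin film of the 3 mM solution to meet a much larger volume of stain. Any remaining deposits would be immediately visible and would call for a grid rinse rather than a different assembly reaction.

None of these risks undermines the intended image set. Run the HIV-1 assembly with the mixture as it stands.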